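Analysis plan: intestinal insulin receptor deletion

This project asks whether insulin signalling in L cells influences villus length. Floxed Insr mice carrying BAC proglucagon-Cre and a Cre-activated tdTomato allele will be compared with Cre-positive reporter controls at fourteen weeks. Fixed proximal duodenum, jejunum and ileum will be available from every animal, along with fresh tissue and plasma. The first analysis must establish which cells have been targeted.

Two compartments will be scored as primary outcomes: the epithelium and the lamina propria. This driver also marks hormone-negative mesenchyme that appears in villus cores postnatally, so an endocrine-only assessment would overstate its selectivity.

Sections will be stained for GLP-1, vimentin and α-smooth muscle actin. Both stromal markers are required because the cells vary in which they display. Identity will rest jointly on position, morphology and hormone signal in confocal stacks, since some L cells express vimentin. Many villi will be sampled to allow for clustering.

We will report three proportions per mouse and segment, in both genotypes. Coverage is tdTomato-positive GLP-1 cells over all GLP-1 cells. Specificity is that numerator over tdTomato-positive cells in both compartments. Core involvement is villi with labelled cores over villi examined.

Stromal labelling will trigger assays of Insr expression and recombination in separated epithelial and stromal fractions. If both express Insr, any villus change will require confirmation with an epithelium-restricted driver, whatever the plasma GLP-1. Evidence for stromal effects is limited to tumour suppressor loss, so their relevance here remains to be tested.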